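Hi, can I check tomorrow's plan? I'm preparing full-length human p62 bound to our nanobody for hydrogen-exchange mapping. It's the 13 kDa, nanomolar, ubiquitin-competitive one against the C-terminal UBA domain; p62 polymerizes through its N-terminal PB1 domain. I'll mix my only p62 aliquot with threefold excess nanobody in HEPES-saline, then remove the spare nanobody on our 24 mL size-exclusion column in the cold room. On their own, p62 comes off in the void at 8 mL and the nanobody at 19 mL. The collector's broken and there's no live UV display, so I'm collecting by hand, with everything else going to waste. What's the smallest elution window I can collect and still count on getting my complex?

The apparent solution is to collect around 8 mL, since adding mass to something already excluded from the resin cannot make it elute earlier or later. This assumes that p62 remains just as large once the nanobody is bound. Polymerization through PB1 and binding at the opposite end of the protein make that plausible, but only the separate components have been run.

The opposing case starts with the UBA domain, which itself dimerizes in a way that competes with ubiquitin binding. A ubiquitin-competitive nanobody could therefore break UBA contacts as well. If those contacts help hold shorter PB1 oligomers together in a void-sized assembly, saturating them would release smaller species. Crowding a nanobody onto every subunit might also shorten the polymers. PB1 interactions may well be sufficient to keep everything in the void, but an 8 mL peak reveals only that the particles exceed the exclusion limit, with no indication of the margin or which contacts are responsible.

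Other failures matter less. A monovalent nanobody should not crosslink p62 into a precipitate. Nanomolar affinity and threefold excess should give good occupancy at ordinary preparative concentrations, and some dissociation on the column would not carry p62 beyond its own range of elution positions. HEPES-saline and cold are unremarkable conditions.

The window must therefore cover the smallest plausible product. One p62 with one nanobody is about 60 kDa and, being partly disordered, should emerge by roughly 15 to 17 mL, ahead of free nanobody. With no UV display and no second aliquot, a shifted peak sent to waste would be unrecoverable. Separate fractions avoid diluting a sharp peak across the whole range.

Collect from 7 to 17.5 mL in separate 0.5 mL fractions, and pool only after a gel shows which contain both proteins. The complex is more likely than not to remain in the void, but the risk that the nanobody shrinks the assembly makes a narrower window unsafe for the only aliquot.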